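A health statistician would naturally assume that inpatient records capture a hospital's heart attack deaths. Yet where emergency department deaths are billed as outpatient visits, patients who die soonest vanish from those records, and mortality looks lower than it is.

A chemist who washes fat from a tissue extract with hexane meets a similar difficulty. Ceramides, a weakly polar class of lipid, partly leave with the wash, while phospholipids remain in the methanol. In both cases, a routine boundary excludes a distinctive part of the target.

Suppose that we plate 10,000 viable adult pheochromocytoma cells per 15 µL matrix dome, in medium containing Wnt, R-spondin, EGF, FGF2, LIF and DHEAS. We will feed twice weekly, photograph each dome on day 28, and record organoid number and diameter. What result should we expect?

The photograph's edge, like the billing rule or solvent boundary, admits only part of the population, so the count will fall short if organoids lie beyond it. In these cultures they can, from about two weeks. They can also do something that neither analogy predicts: cells inside form a web, which contracts into a dense cluster around week four. Expect, possibly, one apparent giant organoid and little else from a productive well.

Scan from wall to wall at plating and weekly. Count outside organoids and organoid-like structures inside separately, leaving dense clusters out of the yield. Check spent medium before discarding it, and at harvest rinse organoids off the floor before dissolving the dome.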